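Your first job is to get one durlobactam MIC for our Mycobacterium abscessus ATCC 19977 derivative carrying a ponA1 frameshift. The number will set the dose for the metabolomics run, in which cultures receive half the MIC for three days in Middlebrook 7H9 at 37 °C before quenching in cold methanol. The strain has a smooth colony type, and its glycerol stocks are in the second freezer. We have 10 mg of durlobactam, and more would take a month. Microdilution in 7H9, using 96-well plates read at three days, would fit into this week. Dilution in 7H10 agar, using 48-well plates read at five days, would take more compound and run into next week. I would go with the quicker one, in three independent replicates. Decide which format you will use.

Our MIC has one job, which is to set a dose for three days in 7H9 at 37 °C. Broth microdilution matches that medium and duration, so we would need a real defect in the broth reading to prefer agar.

Clumping could be such a defect, because rough M. abscessus aggregates and gives ragged endpoints. Our strain is smooth, however, and should disperse well. The ponA1 frameshift might slow growth enough to make day three too early, but we have no indication that it does. Three days is a normal reading time for this species, and the drug-free wells will show us whether growth is adequate.

Durlobactam could also lose activity in warm medium, letting cells grow out and raising the apparent MIC. But the metabolomics cultures will face similar decay over the same three days, so we want our number to include it. Agar would not remove that problem. It would add warm pouring, two more days of incubation and growth on a surface, none of which applies to the cultures we will quench.

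Supply doesn't force our hand either. Assuming a top concentration of 128 µg/mL and 200 µL wells, a twofold series contains about 51 µg, so three replicates use roughly 0.15 mg before pipetting losses. That leaves nearly all of our 10 mg for the main experiment.

The remaining mismatch is cell density. Metabolomics cultures often start much denser than MIC wells, so half the MIC could have a weaker effect there. We haven't been told that ours will, and an agar MIC would do nothing to correct it, so it doesn't affect the choice of format.

I'm confident that the quicker option is also the right one. We will run microdilution in 7H9 this week, in 96-well plates at 37 °C with three independent replicates, and read the MIC at three days.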